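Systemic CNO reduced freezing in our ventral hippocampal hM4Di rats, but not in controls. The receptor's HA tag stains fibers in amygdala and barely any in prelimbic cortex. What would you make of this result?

Assuming the controls also got CNO, this suggests that ventral hippocampal activity supports freezing, but it doesn't identify the pathway. Systemic CNO acts on all expressing neurons, and tagged receptors can label axons poorly, so weak prelimbic HA doesn't exclude that projection.

I'd follow up in this order:

1. Check baseline locomotion in your videos, since hyperactivity can masquerade as reduced fear.
2. Map expression in ventral CA1 and subiculum, since your injections may have missed many prelimbic-projecting cells. Amplify the HA stain, and co-inject a cytosolic tracer next time.
3. Test each projection using retrograde Cre in the target and Cre-dependent hM4Di in hippocampus. Because some cells innervate both, local CNO infusion is the better test of the amygdala terminals themselves.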